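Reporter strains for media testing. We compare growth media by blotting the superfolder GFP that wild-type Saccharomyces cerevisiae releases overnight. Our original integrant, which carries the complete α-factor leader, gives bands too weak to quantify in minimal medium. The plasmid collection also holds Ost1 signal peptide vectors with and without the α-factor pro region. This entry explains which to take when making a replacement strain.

1. Take Ost1 alone. It provides cotranslational ER entry, so the pro region's main job, rescuing posttranslational entry, disappears.
2. Resist combining them. The hybrid exits the ER faster and suits Pichia, but here it secretes less and loses more to the vacuole through Vps10.
3. Confirm by blotting medium and cells from single-copy integrants, because findings vary between labs.
4. When changing proteins, even to another fluorescent one, compare Ost1, the hybrid and the complete α-factor leader for yield and cleavage, since rankings shift with cargo.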